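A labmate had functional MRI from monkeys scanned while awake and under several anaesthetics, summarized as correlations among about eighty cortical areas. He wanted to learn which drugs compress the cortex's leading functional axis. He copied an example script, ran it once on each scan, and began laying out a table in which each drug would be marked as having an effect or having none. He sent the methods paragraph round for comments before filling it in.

Vary the similarity kernel and the connection density widely, to a plan written before the drugs are compared. The example script uses normalized angle and retains 10% of each row. On a coarse atlas, this can leave a real compression undetected, and the table would then wrongly label a drug inactive.

A sensible main analysis swaps in cosine similarity while keeping 10% density and alpha 0.5. Accompany it with the original settings and with normalized angle at 50% and 90% density. An alpha sweep would be a poor substitute, because results tend to stay similar across alpha even when an effect is being missed.

Before measuring each gradient from minimum to maximum, confirm that no affinity graph has broken into pieces, and increase density throughout if one has. Contrast each drug with wakefulness under matching settings. Replace the yes-or-no entries with standardized effect sizes, using one column per variant.

Evidence for these choices comes from a small amount of macaque data, so read across the columns for a consistent direction before drawing conclusions.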